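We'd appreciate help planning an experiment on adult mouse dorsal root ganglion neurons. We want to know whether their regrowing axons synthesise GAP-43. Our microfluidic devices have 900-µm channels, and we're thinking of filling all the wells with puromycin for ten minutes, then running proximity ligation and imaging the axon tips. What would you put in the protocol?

The usual approach is to label everything and trust that distant tips are beyond the cell bodies' reach for a few minutes. Its flaw is that time and distance don't guarantee separation. In embryonic rat cortical neurons, a 15-minute somatic pulse gives Rtn-1C puncta in axons on the far side of 750-µm grooves. It remains open whether this extends to your neurons, protein and timing, so start from the cortical protocol and check your own devices.

The key change is to put puromycin in the axonal wells only. Use 1.8 µM for 15 minutes, fix at once, and inspect the cell bodies as well as the tips. For background, give other axons 40 nM emetine for 90 minutes before their pulse. For specificity, check that 24 hours of axon-only GAP-43 siRNA lowers the count.

Also pulse a sister device from the somatic wells alone and image both sides. Any axonal signal above background there is crossover, and direct axonal labelling should be stronger. Claim local GAP-43 synthesis once the axon-only pulse exceeds emetine background with virtually unlabelled cell bodies.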